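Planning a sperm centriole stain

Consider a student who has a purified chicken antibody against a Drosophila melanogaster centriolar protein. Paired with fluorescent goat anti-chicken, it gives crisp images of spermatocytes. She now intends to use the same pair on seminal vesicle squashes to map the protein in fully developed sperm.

Goat anti-chicken is itself mammalian IgG, whatever it recognizes. Such conjugates usually mark the centriolar region of mature sperm without any primary, even when spermatocytes show no background. She should substitute an anti-IgY VHH, if available, or couple dye directly to her chicken antibody and accept a dimmer signal. Her control must be mature sperm, treated and imaged identically, with either the VHH alone or nonimmune IgY matched for concentration and dye load. Its nuclear base must stay unlabeled, since few conjugates have been evaluated and the benefit of direct labeling is inferred.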